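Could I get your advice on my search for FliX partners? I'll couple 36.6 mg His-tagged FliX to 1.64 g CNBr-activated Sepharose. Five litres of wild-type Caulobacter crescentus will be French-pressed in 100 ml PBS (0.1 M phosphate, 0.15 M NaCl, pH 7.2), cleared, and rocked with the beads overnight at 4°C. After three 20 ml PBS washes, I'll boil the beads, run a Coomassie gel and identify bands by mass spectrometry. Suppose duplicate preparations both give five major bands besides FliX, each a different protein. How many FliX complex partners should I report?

Let's sketch what goes into the boiling tube. We have roughly 6 ml of resin, densely coated with FliX, that has spent a night in concentrated lysate. Besides FliX's real binding site, it offers His tags, charged groups from coupling and some misfolded protein. Three washes of only three or four bed volumes each, without detergent or high salt, are mild, and boiling releases whatever remains.

Could that background make major bands? We load roughly hundreds of milligrams of protein, and a strong Coomassie band needs only a few micrograms. A tiny retained fraction of abundant proteins, such as elongation factors or chaperones, could easily outshine a scarce regulator like FlbD, FliX's known partner. Duplicates don't cancel this, because the same proteins stick each time, and mass spectrometry only names them.

So we report five candidates and no established partners, expecting several, possibly all, to be background. We should run the same lysate over blocked empty resin and resin carrying a similar load of an unrelated His-tagged protein. We then keep only proteins clearly enriched on FliX and confirm them by reciprocal co-immunoprecipitation from cells.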